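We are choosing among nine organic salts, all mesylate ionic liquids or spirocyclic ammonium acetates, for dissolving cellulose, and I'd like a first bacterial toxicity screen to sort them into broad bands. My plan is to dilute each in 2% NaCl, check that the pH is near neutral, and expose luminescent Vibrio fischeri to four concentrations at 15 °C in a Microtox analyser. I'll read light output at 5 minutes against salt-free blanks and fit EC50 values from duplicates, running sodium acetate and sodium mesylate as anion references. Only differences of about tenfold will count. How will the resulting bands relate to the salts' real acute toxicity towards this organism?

Let's start with what the analyser sees. Luciferase needs reduced flavin, oxygen and an aldehyde regenerated with ATP and NADPH, so light follows the cell's energy supply. A salt that damages membranes or respiration dims it quickly, while a harmless one should leave it tracking the 2% NaCl blank.

Could we get dimming without any specific toxicity? We've checked pH, and these salts should absorb little blue-green light unless visibly discoloured. That leaves osmotic stress, since the mildest may need tens to hundreds of millimolar on top of roughly 340 mM NaCl. Our sodium acetate and mesylate references show where that background begins. If a cation contributes nothing, its curve should lie near the matching reference on a molar basis, and we put it in the lowest toxicity band.

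Could five minutes hide a slow-acting salt? Some toxicants, notably divalent metals, do take much longer to show their effect. Here, though, we expect the organic cations to act mainly by partitioning into membranes, and a bacterium's small size makes that largely a matter of minutes. To upset a tenfold distinction, one salt's EC50 would have to keep falling several times further than another's. As a rough estimate, we'd expect shifts within about twofold between 5 and 15 minutes, mostly in the same direction. That might move a borderline salt across a boundary, but would hardly reverse well-separated ones.

So we should expect the bands to reflect real acute toxicity towards V. fischeri, with any long-chain, hydrophobic cations at the toxic end and small, polar ones at the mild end, where several may tie. We can run the plan as written, comparing molar EC50 values and reporting a limit, or shifting the range, wherever our four concentrations fail to bracket 50% inhibition.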